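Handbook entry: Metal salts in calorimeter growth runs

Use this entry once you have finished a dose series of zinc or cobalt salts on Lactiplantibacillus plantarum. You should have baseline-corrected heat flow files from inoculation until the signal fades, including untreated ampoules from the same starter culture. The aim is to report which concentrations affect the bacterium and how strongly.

1. Replot heat flow P against accumulated heat H, because this removes differences in lag.
2. Mark consecutive phases by peaks and shoulders, never restarting H. A metal can spare early growth yet hit a later phase hard.
3. Fit each phase to P = r0·H·(H0 − H)/(H0 − H + Hf), where H0 is the exhaustion heat. This separates maximal rate r0 from half-saturation constant Hf, whose changes can cancel in the initial rate. Skip transitions, stress tails and phases peaking before H0/2, which the model cannot describe.
4. Look for residual scatter under about 1.5% of peak power, and refit over different ranges, since peaks near H0/2 give unreliable parameters.
5. Compute x = Hf,control/(Hf,control + Hf,dose) and y = x·r0,dose/r0,control, so that matching phases are compared at one nutrient level.
6. Graph each phase's dose path from (0.5, 0.5) to identify the effect. Downward means reduced maximal rate, toward the origin means reduced apparent affinity, and level means compensation.
7. Record both coordinates for every phase, and replicate, because this approach has had little validation.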